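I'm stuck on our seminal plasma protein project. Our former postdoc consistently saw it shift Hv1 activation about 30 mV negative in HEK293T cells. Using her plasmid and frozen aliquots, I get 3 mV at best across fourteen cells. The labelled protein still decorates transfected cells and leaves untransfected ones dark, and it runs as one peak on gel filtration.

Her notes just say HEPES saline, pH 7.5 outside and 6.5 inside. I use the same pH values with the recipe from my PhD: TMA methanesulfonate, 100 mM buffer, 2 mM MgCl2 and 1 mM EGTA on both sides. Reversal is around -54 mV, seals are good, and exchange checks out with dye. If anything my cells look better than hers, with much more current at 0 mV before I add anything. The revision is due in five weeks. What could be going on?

My best bet is the EGTA in your bath. Her saline probably had no chelator. In HEK293T cells, external EGTA alone can shift Hv1 activation negative by tens of millivolts, which would explain your larger starting currents and leave the protein little to add. How it does this is unsettled: it removes inhibitory trace zinc, but may also favour the activated voltage sensor in another way. The labelling suggests binding, but binding need not change gating.

There are three possibilities, likeliest first.

1. EGTA masks the effect. The protein may activate the channel directly, or relieve inhibition by mopping up or displacing zinc. Either way, EGTA in her saline should mimic it and leave little for it to add.
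2. The protein needs calcium or zinc to act. Its effect should return when you restore that metal, but EGTA will not mimic it.
3. TMA, methanesulfonate or the concentrated buffer interferes. If the protein works in saline but not in your bath without EGTA, swap components to find the culprit.

This week, keep your pipette solution and make her bath without chelator. Ask her for the recipe, or use 140 mM NaCl, 5 mM KCl, 2 mM CaCl2, 1 mM MgCl2 and 10 mM HEPES at pH 7.5. In five or six cells, record activation curves at baseline, with protein, after washout, with EGTA, and with both. For the EGTA solutions, use 1 mM, replace calcium with magnesium and readjust the pH. Also compare her raw midpoints with yours: if her treated cells match your untreated ones, that supports masking.

If nothing shifts, your saline may be cleaner than hers, so repeat with about 1 µM zinc added. If that fails too, try a fresh protein preparation.

If the effect returns, test human Hv1 H140A, which binds zinc poorly, so start making it now. An undiminished response argues against zinc relief. H140A/H193A is harder to interpret, because H193 lies in the S3-S4 loop, where your protein might bind. You can also buffer free zinc with tricine, which should largely remove simple mopping up, but check that the baseline still leaves room for a shift. To link binding to gating, see whether a loop mutation removes both labelling and activation. The key recordings fit into five weeks, but warn your coauthors that the mechanism depends on these controls.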